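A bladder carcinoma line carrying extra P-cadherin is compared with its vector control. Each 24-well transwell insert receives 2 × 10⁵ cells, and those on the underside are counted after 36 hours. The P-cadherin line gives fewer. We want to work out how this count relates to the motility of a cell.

Reseed at about 2 × 10⁴ and fix early, while cells remain single, alongside dense inserts fixed simultaneously.

To see why, approximate the count as N × f × p, where N cells are seeded, a fraction f escapes being held by neighbors, and free cells cross with probability p. Equal seeding gives:

Count ratio = (f_test/f_control) × (p_test/p_control).

Crowding and time can shrink the stickier line's f enough to outweigh a higher p, reversing the apparent effect. Sparse, brief assays keep both f values near one, leaving the motility ratio.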